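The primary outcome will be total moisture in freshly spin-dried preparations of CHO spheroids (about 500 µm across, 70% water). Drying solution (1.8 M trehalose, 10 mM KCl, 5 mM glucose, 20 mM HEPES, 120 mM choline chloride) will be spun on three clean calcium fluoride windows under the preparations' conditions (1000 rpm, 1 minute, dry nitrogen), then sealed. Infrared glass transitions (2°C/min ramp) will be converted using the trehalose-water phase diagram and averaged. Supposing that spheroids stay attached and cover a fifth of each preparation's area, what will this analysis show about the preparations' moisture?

The measurement is made on solution-only films, so it represents the preparations only if the spheroids hold little of the water or dry as thoroughly as the film.

A 500 µm sphere has a mean thickness of about 330 µm over its footprint. At one-fifth coverage and 70% water, the spheroids initially contribute the equivalent of a water layer about 47 µm deep across the whole window. A spun film, roughly 1 to 10 µm thick with perhaps 10 to 15% residual water, contributes about 0.2 to 2 µm. The spheroids would have to lose over 95% of their water just to match the film's contribution.

That is unlikely in one minute. Diffusion time scales with distance squared, so a 250 µm radius dries hundreds to thousands of times more slowly than the film, with membranes and a drying trehalose coat adding resistance. Hypertonic trehalose will withdraw some water, but even an 80% total loss leaves about 9 µm, several times the film's share or more. Solution pooled around each spheroid adds to this.

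The salts, HEPES and choline chloride also shift the glass transition away from the binary trehalose-water curve. That might bias the film estimate by a few percentage points, which is small beside the omitted water.

The analysis will show a fairly dry cell-free film and substantially underestimate the preparations' total moisture, most of which will be in and around the spheroids. It cannot establish that they are glassy. Total moisture should be measured on actual spheroid-bearing preparations, by Karl Fischer titration or by sealed weighing followed by drying to constant mass.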